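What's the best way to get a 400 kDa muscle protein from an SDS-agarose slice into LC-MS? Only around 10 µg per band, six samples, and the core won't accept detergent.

Digest it in the gel, since peptides escape far more easily than a 400 kDa protein, and 10 µg is plenty.

Dice each slice, fix in 50% methanol with 5% acetic acid, then remove SDS with three or four 20 minute washes in 50% acetonitrile with 50 mM ammonium bicarbonate. Reduce with 10 mM DTT at 37 °C so the agarose stays solid, alkylate with 55 mM iodoacetamide in the dark, wash again and dehydrate with acetonitrile.

Digest overnight at 37 °C with 0.3 µg trypsin in 50 mM ammonium bicarbonate. Extract twice with 50% acetonitrile containing 1% formic acid, spin out gel fragments, dry and desalt on C18.

Send one spare band and a blank slice first, because C18 won't reliably remove leftover SDS.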